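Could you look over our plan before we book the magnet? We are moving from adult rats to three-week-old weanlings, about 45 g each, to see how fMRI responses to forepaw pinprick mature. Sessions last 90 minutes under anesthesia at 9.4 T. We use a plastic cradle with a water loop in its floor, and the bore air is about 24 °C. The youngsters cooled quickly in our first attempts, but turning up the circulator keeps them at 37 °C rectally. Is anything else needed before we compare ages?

Measure the skin temperature directly over the water loop, and warm the air around the animals if it is high. Your rectal reading shows that heat gain balances heat loss, but it cannot show how hot the skin gets where that heat enters. Approximately:

contact − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

In mice, a conventional cradle can put the belly at 44–47 °C while the back stays around 35 °C. Nociceptors begin responding at about 40–42 °C, and sustained noxious input can dampen responses elsewhere on the body. If your weanlings need a hotter floor than your adults, that could pass for an age effect.

1. Calibrate thin fiber-optic probes against a known temperature, including inside the magnet, where some read several degrees low.
2. Put an animal in the bore with your usual coil and wait for its rectal temperature to settle.
3. Read the skin–cradle interface over the loop, at mid-trunk and at the front. Add the back, scalp and air. Do this at both ages, and list each site separately, since a mean would conceal a hot spot.
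4. If any contact site is above about 39 °C, cut the heat loss. Simply lowering the water temperature would chill the rat. The best arrangement is a grid inside a chamber with independently heated floor and shell, with air close to core temperature, starting near 36 °C.
5. Adjust for each age until rectal, dorsal and ventral readings hold within about 0.5 °C of target.
6. If you add heat stimuli later, measure them at the paw and compare them with these background temperatures.

The mouse figures rest on limited evidence and may not carry over to rats, so rely on your own readings. Whether cradle heat changes fMRI responses is untested. You could check by running the same pinprick protocol under both warming arrangements.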